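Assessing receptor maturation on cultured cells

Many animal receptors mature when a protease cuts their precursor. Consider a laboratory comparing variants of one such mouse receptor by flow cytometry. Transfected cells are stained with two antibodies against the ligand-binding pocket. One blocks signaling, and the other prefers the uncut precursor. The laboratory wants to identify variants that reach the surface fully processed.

Dividing one signal by the other can mislead, because a shielded pocket may leave both near background on abundant, processed protein. Even an antibody that blocks function can stain poorly. Measure expression with a processing-insensitive antibody outside the pocket, and add a cleavage-dependent antibody. Subtract mock fluorescence, then divide the cleavage-dependent and precursor signals separately by expression. Retain variants with high and low values, respectively, relative to cut and uncut controls. This reasoning is borrowed from limited evidence on HIV-1 Env, so verify it for your receptor by blotting surface protein.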